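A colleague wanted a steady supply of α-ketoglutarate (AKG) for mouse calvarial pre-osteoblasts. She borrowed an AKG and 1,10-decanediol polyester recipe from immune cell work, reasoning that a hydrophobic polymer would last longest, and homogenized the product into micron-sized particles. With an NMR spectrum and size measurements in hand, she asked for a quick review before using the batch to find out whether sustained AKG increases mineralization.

This batch could make AKG look harmful. Pre-osteoblasts swallow the particles and receive one diol with every AKG, and decanediol particles can inhibit differentiation and intensify macrophage inflammation. She should let tolerability, rather than longevity, decide the diol. Remake the polymer with equimolar AKG and 1,8-octanediol, stirred under vacuum at 120 °C for 36 hours. That version tends to promote differentiation with little macrophage effect, and smaller or more hydrophilic particles work better still. The evidence covers only two diols, so she should test both free diol and finished particles on her cells.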